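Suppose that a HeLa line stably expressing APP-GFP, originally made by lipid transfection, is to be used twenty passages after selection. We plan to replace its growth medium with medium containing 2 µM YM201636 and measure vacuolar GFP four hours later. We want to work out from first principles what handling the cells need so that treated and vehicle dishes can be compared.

Begin with the source of the signal. Vacuolar GFP increases with exposure time and dissolved drug, and the dissolved amount equals the amount added minus any that precipitates.

Informal reports from the bench are that YM201636 precipitates easily where transfection reagents are present. The signal would not necessarily reveal this, since HeLa cells respond mildly to 100 nM in four hours, just 5% of the planned 2 µM. Hence freshly transfected cells are washed at least three times with complete medium and inspected for precipitate after dosing. Lingering reagent is the suspected cause, though this is not proven.

Now ask what those washes could remove here.

1. Let R be the amount of reagent originally applied, and let f be the fraction carried through one exchange of liquid. After n exchanges, R × fⁿ remains.
2. Take f to be one tenth, purely for illustration. Three washes then leave a thousandth of R.
3. A passage involves removing medium, rinsing, detaching the cells and transferring a portion to a new vessel. Ignore everything except the split, and assume a modest ratio of one to four, so that about a quarter carries over.
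4. Five passages then leave R/1,024, already matching the three washes. Twenty leave roughly a trillionth of R.

The exact fractions hardly matter. Twenty passages have cleared the transfection mix far more thoroughly than washing on the day could. The conclusion also holds if the true trouble is the drug's own solubility, because rinsing the cells would do nothing to change that.

The ordinary procedure therefore follows. Dilute the inhibitor to 2 µM in fresh medium, and prepare vehicle medium with matching DMSO. Replace the growth medium once, without extra washes, incubate for four hours, and image both sets of dishes with the same settings.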